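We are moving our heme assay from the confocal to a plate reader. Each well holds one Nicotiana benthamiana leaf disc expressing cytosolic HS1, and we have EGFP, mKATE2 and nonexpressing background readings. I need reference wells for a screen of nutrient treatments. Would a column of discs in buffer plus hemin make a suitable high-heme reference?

Discs bathed in hemin without surfactant can give no cytosolic response, probably because uptake is poor, and changing instruments cannot fix that.

Build your references through heme synthesis. For high heme, use 0.5–2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, kept dark for 24 hours. For low heme, use 125–500 µM gabaculine for 24 hours. Background-corrected EGFP/mKATE2 should land below and above mock, respectively. Plastid and mitochondrial sensors also respond, but nuclear ones scarcely do. Experience elsewhere varies, so test these alongside hemin on a pilot plate.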